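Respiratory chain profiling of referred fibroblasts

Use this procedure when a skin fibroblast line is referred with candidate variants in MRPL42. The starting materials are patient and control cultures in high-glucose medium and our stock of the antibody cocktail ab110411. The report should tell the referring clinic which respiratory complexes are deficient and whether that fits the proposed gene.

1. Run the cocktail, which reveals the fall in complex I subunit NDUFB8.
2. Probe the same lysates for nuclear-encoded COX4. With partial MRPL42 loss, fibroblast COX4 drops while the cocktail's MT-CO2 band looks normal, disguising a combined deficiency as isolated complex I disease. Use a second membrane, because COX4 migrates near NDUFB8.
3. Assay complex IV activity, since no single subunit demonstrates function.
4. Report on complex IV after steps 2 and 3. Until then, enter "unresolved" and retain the candidate variants, however normal MT-CO2 appears.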